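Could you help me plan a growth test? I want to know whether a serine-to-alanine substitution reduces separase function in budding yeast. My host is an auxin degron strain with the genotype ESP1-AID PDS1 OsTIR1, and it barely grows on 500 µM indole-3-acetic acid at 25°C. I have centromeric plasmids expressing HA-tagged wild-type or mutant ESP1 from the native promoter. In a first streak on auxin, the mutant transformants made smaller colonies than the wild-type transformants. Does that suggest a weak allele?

Compare the mutant plasmid with both the wild-type plasmid and empty vector on the same auxin plate, and read poorer rescue as poorer function. Your streak does suggest a weak allele.

Growth can run the other way when securin is partly depleted. Those cells can suffer from unrestrained separase, so a weaker allele helps them. Your degron, however, is on separase itself, and PDS1 is wild type. Auxin makes your cells short of separase, so this is ordinary complementation.

1. Pick three independent transformants for each of the three plasmids. Grow them at 25°C in selective medium without auxin.
2. Adjust the cultures to the same density and prepare five tenfold serial dilutions.
3. Spot them on selective plates containing either 500 µM indole-3-acetic acid or solvent alone. Incubate at 25°C and photograph daily from the second day to the fourth.
4. Check the controls. All strains should grow similarly on solvent. On auxin, empty vector should give little growth and wild-type ESP1 should restore it. If that gap is small, improve the depletion or check the wild-type construct before scoring.
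5. Place the mutant against those controls. Intermediate growth indicates partial loss of function, and growth like empty vector indicates severe loss. Growth like wild type means that this assay detects no defect, although a mild one could be hidden.
6. Blot for the HA tag alongside a loading control. If the mutant protein is scarce, reduced abundance may explain its poor rescue.
7. Repeat with fresh transformants, since centromeric plasmids vary somewhat in copy number.

If the mutant consistently rescues less well, report reduced separase function in cells. A claim about its catalytic rate would require a biochemical measurement.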